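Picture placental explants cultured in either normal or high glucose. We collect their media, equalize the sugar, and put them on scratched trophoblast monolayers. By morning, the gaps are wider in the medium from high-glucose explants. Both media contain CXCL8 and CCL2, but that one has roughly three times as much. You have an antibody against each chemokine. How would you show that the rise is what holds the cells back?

Try to bring the signal back to normal. These cells seem to need a little of each chemokine, so flooding them with antibody can leave them just as slow, and you would acquit the culprit. Instead, titrate each antibody and the pair in twofold steps, on scratches, in both media, with matched isotypes. Pick the lowest dose that restores closure to that of normal medium with isotype, without slowing cells in normal medium. Evidence for this optimum is slim, so test it by adding increasing amounts of chemokine to normal medium.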